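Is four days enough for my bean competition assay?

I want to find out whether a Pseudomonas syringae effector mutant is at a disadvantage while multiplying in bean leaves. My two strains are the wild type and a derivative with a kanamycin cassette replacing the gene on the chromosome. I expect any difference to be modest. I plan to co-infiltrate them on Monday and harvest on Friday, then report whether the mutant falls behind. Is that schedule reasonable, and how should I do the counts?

Yes, Friday is fine. The timing trouble in these assays arises when you try to rescue a subtle effector mutant with a plasmid copy of its gene. That rescue shows up later than the defect, so it needs a harvest at around two weeks. Neither of your strains carries a complementing plasmid, so there is no added vector burden or plasmid-driven expression. You are measuring the defect itself, and day 4 is a valid time to see it.

1. Suspend fresh cells of each strain in 10 mM MgCl2 and match their densities. Combine them 1:1 and dilute to 5×10^4 cfu/ml.

2. Plate dilutions of this inoculum on medium with and without kanamycin. You need the measured input ratio, since a mixture made by optical density is rarely exactly even.

3. Infiltrate 200 µl into a leaf on each of three plants, and mark the infiltrated areas.

4. On day 4, punch five 10-mm discs from each plant's marked area and homogenize them together in 1 ml of 10 mM MgCl2.

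5. Plate serial dilutions on both media. The kanamycin plates give the mutant count, and the total minus the mutant count gives the wild type.

6. For each plant, calculate CI = (mutant/wild type at harvest) ÷ (mutant/wild type in the inoculum). For example, an output ratio of 0.55 with an input ratio of 1.1 would give 0.5, meaning that the mutant increased half as much as its competitor.

7. Repeat the experiment with fresh cultures and plants, and test whether the mean log CI differs from zero. Taking logs puts a twofold loss and a twofold gain at the same distance from no effect.

Go ahead with Monday to Friday, and report a competitive defect if the CI is significantly below 1.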